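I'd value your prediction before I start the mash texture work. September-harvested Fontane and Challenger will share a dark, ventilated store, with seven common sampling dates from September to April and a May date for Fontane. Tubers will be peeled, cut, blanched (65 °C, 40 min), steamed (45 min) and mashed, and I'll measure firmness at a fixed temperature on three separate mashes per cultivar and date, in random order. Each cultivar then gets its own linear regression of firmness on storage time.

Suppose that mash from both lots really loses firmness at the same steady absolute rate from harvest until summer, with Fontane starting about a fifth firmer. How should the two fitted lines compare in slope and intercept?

The same absolute loss per month means the same true slope, and the starting firmness sets the intercept. Could Fontane's extra May date create an apparent difference? An end point has high leverage, but it would bias the slope only if softening sped up or levelled off late in storage. You've specified a steady decline until summer, so May lies on the same line and simply makes Fontane's slope somewhat more precise. Fixed measurement temperature and random order also keep the comparison fair.

With time counted from harvest, expect parallel downward lines, their slopes equal within sampling error and Fontane's intercept about 20% higher.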